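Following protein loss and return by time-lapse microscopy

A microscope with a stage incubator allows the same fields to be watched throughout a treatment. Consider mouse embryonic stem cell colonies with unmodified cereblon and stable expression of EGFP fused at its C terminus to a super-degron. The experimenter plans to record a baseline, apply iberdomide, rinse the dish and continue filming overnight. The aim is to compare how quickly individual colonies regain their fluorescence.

Apply about 10 nM iberdomide for any recording that includes recovery. Treat for 6 h, rinse treated and vehicle dishes alike, and make sure the recording covers 0, 3, 6 and 24 h after rinsing. At this concentration, EGFP decays with a half-life of some 20–40 minutes to around 10–15% of baseline. It regains roughly 70% within 3 h of drug removal and remains near there the next day.

The weak responsiveness of mouse cereblon makes 1 μM tempting, but that dose gives only slightly deeper depletion and spoils the return. Following either 0.1 or 1 μM, cells brighten at 3 h and dim again at 6 h. A single recovery rate cannot describe such a trace, and the dimming could be mistaken for photobleaching. Rinsing again 2 h later does not prevent it, although experience with extra rinses is only anecdotal.

With a different target or line, compare vehicle, 10 nM and 1 μM over the whole recovery day before settling on a dose. For these EGFP colonies, use 10 nM and measure recovery toward a partial plateau.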